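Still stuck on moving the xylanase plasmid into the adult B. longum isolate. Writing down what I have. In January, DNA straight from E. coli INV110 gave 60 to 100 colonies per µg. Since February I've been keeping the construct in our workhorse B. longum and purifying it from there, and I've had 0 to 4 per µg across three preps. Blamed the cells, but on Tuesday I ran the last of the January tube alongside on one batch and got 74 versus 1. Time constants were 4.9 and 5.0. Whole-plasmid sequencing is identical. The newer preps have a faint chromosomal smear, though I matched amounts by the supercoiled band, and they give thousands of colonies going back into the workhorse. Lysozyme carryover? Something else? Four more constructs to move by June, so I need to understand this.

My best bet is that the workhorse methylates the plasmid and the isolate cuts it with a methylation-dependent (Type IV) restriction system. These systems differ even within B. longum, so another strain's methylation can be worse than none. INV110 lacks Dam and Dcm, so January's DNA would escape. The workhorse accepts its own marks, and routine sequence calls wouldn't show them. Tuesday clears the cells, and thousands of workhorse colonies make lysozyme or the smear unlikely culprits.

Put a workhorse prep back through INV110 and compare it with the original prep, January-style, on one batch of cells. A third cuvette gets both mixed. Recovery with INV110 DNA alone and in the mix points to methylation. A suppressed mix suggests carryover, so I'd repurify.

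Verify the four new constructs in a cloning strain, then prepare them from INV110, sequence-checked because dam mutants mutate more. If yields stay poor, get both strains' methylomes.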